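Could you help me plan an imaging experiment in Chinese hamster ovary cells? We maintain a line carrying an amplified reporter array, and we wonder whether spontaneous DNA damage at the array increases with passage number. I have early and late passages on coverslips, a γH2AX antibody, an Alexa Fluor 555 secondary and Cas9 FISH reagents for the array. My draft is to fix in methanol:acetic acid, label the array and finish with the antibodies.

Move both antibodies ahead of the acid. Methanol:acetic acid extracts histones, so your draft could erase nearly all the sparse spontaneous foci and make both passages look undamaged. Staining already completed on methanol-fixed cells survives the same treatment.

1. Fix in prechilled 100% methanol for 5 minutes at −20°C, wash in PBS and block in 1% BSA.
2. Apply the primary overnight at 4°C, wash, and apply the secondary for one hour at room temperature.
3. Refix in fresh, cold 1:1 methanol:acetic acid for 20 minutes at −20°C, then wash three times in PBS.
4. Carry out Cas9 nickase binding, helicase unwinding and hybridization at 37°C.

Leave out formaldehyde, which is unnecessary and probably hinders Cas9 access. Expect similar focus counts, but possibly lower contrast and colocalization. Set thresholds on fully processed coverslips and treat both passages identically.

The evidence comes from human lines, and results elsewhere are mixed. Check that hamster cells given a mild etoposide dose yield similar counts with methanol alone and with the complete procedure.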